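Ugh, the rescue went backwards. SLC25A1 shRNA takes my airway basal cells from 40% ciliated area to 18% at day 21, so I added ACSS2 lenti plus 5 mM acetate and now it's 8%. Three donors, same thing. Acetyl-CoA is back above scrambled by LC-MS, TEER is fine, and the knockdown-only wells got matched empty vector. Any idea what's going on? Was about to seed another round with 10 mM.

Skip the 10 mM. Most likely the bypass itself is hurting: in airway basal cells, ACSS2 plus acetate can raise total acetyl-CoA yet deepen this defect. ACSS2 and ACLY probably feed distinct pools that whole-cell LC-MS can't separate, though simple excess from overexpression is also possible.

Rescue through the citrate route instead. Use shRNA-resistant SLC25A1 alongside transport-dead R282H at similar protein levels. Recovery with wild type alone implicates transport, and failure suggests an off-target effect. To restore citrate itself, express SLC13A5, since basal cells have little of this importer. Test with and without added citrate, confirm intracellular citrate rises, and expect partial rescue. If only the cDNA works, consider mitochondrial citrate handling or redox balance.

To see what did the harm, run scrambled and knockdown cells from one donor with empty vector or ACSS2, each at 0, 1 and 5 mM added acetate. Use sodium acetate at matched pH, with a 5 mM NaCl control, and check your medium's own acetate, which may already be saturating. If scrambled cells also lose cilia, the treatment itself is inhibitory. Rescue at a lower dose would mean overshoot, but I wouldn't expect it. Adding acetate only from day 7 tests whether early fate choice is the sensitive step.

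Before seeding, stain any spare day 21 inserts for FOXJ1, MUC5AC and KRT5. Fewer FOXJ1-positive cells suggests a fate shift, while normal numbers point to cilia assembly. If you scored with acetylated tubulin, confirm with another cilia marker, since you're manipulating acetylation. Next round, check H3K27ac and accessibility at the FOXJ1 promoter around day 2 after airlift, since bulk measurements can miss a local deficit.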